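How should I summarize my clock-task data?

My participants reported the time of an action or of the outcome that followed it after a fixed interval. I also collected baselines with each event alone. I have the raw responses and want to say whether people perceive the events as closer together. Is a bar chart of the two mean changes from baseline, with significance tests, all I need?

Each response comes from someone who has experienced two events and must give the clock position of just one. Now and then they may give the other. If that happens with probability p at delay d, each mean moves inward by p(d + bO − bA), where bO and bA are the mean baseline errors for outcome and action. That is roughly p times d, and your bars would look just like perceptual binding.

Use the raw responses, timed from the action, and don't trim those near the other event. For each person, fix normal densities fA and fO from the baseline means and variances, offsetting fO by d. These are your null model. Next fit (1 − p)fA + p·fO to action responses and its mirror image to outcome responses, with a common p. Then fit causal-inference models, both probability matching and model averaging, with a free prior that the events are linked.

Compare AIC individually, regarding gaps below about 2.5 as undecided, and check recovery on simulated data. Report p, how many people each model fits best, and group results with and without those favoring false reports, deciding on that exclusion before fitting.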